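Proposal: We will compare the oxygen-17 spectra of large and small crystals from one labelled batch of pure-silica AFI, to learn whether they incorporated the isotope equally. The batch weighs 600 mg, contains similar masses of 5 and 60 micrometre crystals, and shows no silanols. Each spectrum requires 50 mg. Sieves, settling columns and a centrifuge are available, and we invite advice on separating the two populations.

Review: Yield is the customary objection to fractionation, but this batch holds about six times what each spectrum needs.

My concern is that sorting often involves immersion, and the quantity being compared is an isotope content. A liquid need not flood a solid to alter that. Traces entering and reacting reversibly with its bonds can carry the label out.

Settling in water would expose both populations, with the fines staying suspended longest. Both could lose oxygen-17, perhaps unequally, and a difference created by sorting would be credited to the original labelling.

Pure-silica zeolites, AFI included, begin trading oxygen with liquid water within hours, however hydrophobic and silanol-poor they seem. A week of stirring can replace 10–50%, depending on the framework, with little change in diffraction. The authors should therefore sieve the powder dry, through a mesh of about 30 micrometres. If a wet step proves essential, they should first test a small portion of each size with the intended duration, agitation and drying, and measure its short-flip-angle oxygen-17 intensity per milligram before and after.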